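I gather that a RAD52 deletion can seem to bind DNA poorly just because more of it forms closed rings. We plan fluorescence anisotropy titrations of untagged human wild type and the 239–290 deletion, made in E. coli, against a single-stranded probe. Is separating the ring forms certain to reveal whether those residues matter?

A binding curve arises from all the species in the tube, and RAD52 can supply both open and closed rings while giving one band on SDS-PAGE.

Let R be the free ring concentration, f the open fraction, and Ko and Kc the open and closed dissociation constants. Assume, as a simplification, that the forms compete independently for a trace of probe, one ring per strand. Then:

bound probe / free probe = R[f/Ko + (1 − f)/Kc]

The apparent constant therefore obeys:

1/Kapp = f/Ko + (1 − f)/Kc

Closed rings can bind about tenfold more weakly. Taking Kc = 10Ko gives:

Kapp = Ko/(0.1 + 0.9f)

Your deletion can lower f, which raises Kapp with no change in Ko. Comparing open pools brings f near one for both proteins and removes that ambiguity.

Separation works when both forms are present, but a usable comparison is not guaranteed. Results differ from lab to lab, and a preparation may show closed rings exclusively. Establish what you have:

1. Apply each protein to a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, and elute over 0.2–0.6 M NaCl.
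2. Assign the peaks by electron microscopy class averages and report their shares.
3. For mixtures, hold at the leading, open peak for five column volumes before continuing. This is 0.278 M for untagged wild type, but the deletion may shift it.
4. Gel-filter the pools separately.
5. Divide subunit concentration by ten for open rings and eleven for closed. The resulting concentration is nominal, since open rings can be smaller, and monomers and short oligomers can outnumber rings at 10 nM protein.
6. Titrate every pool, which also tests the assumed tenfold ratio.

Two proteins with the same single form can be compared directly, whereas having no form in common leaves deletion and assembly confounded. Attribute weaker binding to residues 239–290 only when it persists within a shared form.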